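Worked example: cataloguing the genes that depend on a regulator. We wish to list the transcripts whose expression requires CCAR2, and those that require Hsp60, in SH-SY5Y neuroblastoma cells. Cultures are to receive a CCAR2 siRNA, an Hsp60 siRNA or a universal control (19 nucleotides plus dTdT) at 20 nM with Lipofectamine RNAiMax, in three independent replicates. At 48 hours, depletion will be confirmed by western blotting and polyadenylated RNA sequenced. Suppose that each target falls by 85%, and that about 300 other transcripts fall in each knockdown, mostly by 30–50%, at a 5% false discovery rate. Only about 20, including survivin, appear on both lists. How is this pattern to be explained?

It is tempting to infer that each protein supports its own set of about 280 genes, plus a small shared programme. However, each list rests on one siRNA. A guide strand also represses transcripts whose 3′ UTRs match its seed, nucleotides 2–8, and at 20 nM this can readily lower hundreds of mRNAs by modest amounts. Two different seeds would give two largely separate lists, just as we have here.

Our controls cannot distinguish these explanations. The universal control has a different seed, the western confirms only that the intended target fell, and off-target repression reproduces across replicates well enough to pass a 5% false discovery rate.

Survivin is a better candidate because two unrelated siRNAs lower it. Still, with roughly 12,000 expressed genes, about eight would overlap by chance, and more if long UTRs make some transcripts vulnerable to both. Survivin also falls whenever proliferation slows.

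We should test each list for enrichment of its siRNA's seed matches, then repeat with two or three independent siRNAs per target, keeping changes that agree and are reversed by an siRNA-resistant construct.

The pattern is therefore likely to reflect, in substantial part, the off-target signature of each siRNA, mixed with an unknown number of real dependencies. Neither list is yet a catalogue of genes requiring CCAR2 or Hsp60, and survivin remains a candidate to be confirmed.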